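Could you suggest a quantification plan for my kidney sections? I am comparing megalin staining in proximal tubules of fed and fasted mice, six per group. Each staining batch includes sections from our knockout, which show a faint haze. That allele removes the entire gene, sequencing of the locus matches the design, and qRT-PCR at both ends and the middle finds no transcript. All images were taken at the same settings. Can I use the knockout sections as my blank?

Faint staining in a knockout can include real protein when the edited gene still supplies a translatable message. If an edit only destroys the start codon or shifts the frame just after it, ribosomes may begin at a later in-frame ATG, leaving up to roughly a tenth of the normal protein. Such a line has to be compared with an independent null before it can serve as a blank.

Your allele removes the entire gene, and you have confirmed both the locus and the absence of transcript. There is nothing to translate, so go ahead and use it as your blank.

1. Outline proximal tubules by the same anatomical criteria in every section, blind to feeding group.
2. Confirm that the images are unsaturated, and measure the mean intensity within the outlines.
3. Subtract the knockout mean for the matching staining batch.
4. Average the corrected values within each mouse, and compare the six fed animals with the six fasted animals.

Report the difference with its confidence interval, and describe the haze as background.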